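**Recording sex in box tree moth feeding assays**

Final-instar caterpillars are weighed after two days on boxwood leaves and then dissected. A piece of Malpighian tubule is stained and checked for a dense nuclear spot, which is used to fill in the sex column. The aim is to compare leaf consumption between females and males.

1. **Assign sex from testes or ovaries during dissection.** The spot, made of W chromosomes, can become less visible as nuclei grow. Female *Lobesia botrana* show it plainly as third instars, barely or not at all as fifth instars, and as fragments in adulthood.
2. **Enter spotless larvae with unchecked gonads as undetermined.** Good staining does not rule out a female.
3. **Before relying on slides, try younger larvae and confirm that known females of that stage reliably show the spot.** Species differ, so this one needs its own check.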